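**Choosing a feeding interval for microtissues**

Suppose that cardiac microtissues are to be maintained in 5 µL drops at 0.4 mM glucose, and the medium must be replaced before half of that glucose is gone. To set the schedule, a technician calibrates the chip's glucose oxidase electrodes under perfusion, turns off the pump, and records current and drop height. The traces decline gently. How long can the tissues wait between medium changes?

A schedule read straight from these traces could starve the tissue. The electrode responds to hydrogen peroxide released by its enzyme, and without flow this product may build up, sustaining the current long after glucose has dropped.

The effect is slight in some devices, so test yours at the intended volume, concentration, and duration. Give each drop a hydrogel-coated electrode lacking enzyme, and run drops lacking tissue. If the former gives a relatively small signal and the latter read true after allowing for evaporation, ordinary calibration will serve. A substantial peroxide signal means that the interval must come from rate constants.

1. Bracket each run with calibrations, because peroxide degrades the enzyme. Link as few drops as possible.
2. Halt flow on a solution of peroxide alone and measure its decay constant, kP.
3. Follow the tissue for hours. Twenty minutes will seldom resolve two decays.
4. Convert height to volume, fit V = V0 − Et, and rescale the background-subtracted current to y = I·V/V0.
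5. Describe the glucose amount by dg/dt = −kg and the peroxide amount by dp/dt = kE·g − kP·p. Since y follows p, fit y = a·exp(−kP·t) + c·exp(−kt), letting the known kP distinguish the terms.
6. Estimate the enzyme's share as kE ≈ S/(F·V0), using calibration slope S and Faraday's constant F, for a thin coating that captures half its peroxide. The tissue's share is kS = k − kE.
7. From starting concentration C0, calculate C = C0·exp(−kt)·V0/V and uptake kS·C·V.

Half the glucose is gone at ln(2)/k, so feed sooner than that. For drops without sensors, use ln(2)/kS.

Verify that kP is reproducible and that tissue reduces the enzyme-free current. If fitted exponents are complex, their real parts are only rough rates. The calculation assumes a mixed drop, a linear sensor, first-order uptake, and no peroxide removal by cells. Support for it is thin, so assay a drop collected at the proposed feeding time.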